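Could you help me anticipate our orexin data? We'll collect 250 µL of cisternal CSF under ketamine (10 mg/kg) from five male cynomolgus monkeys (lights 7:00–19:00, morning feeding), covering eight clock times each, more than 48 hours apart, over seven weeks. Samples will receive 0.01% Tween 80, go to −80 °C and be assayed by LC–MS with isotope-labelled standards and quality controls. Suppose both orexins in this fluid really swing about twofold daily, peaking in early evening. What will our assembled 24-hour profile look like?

Your profile will be stitched together from different days, so the first question is whether drift over seven weeks could distort it. To erase or imitate a twofold rhythm, baseline changes would have to approach that size and line up with clock time across animals. That is unlikely in monkeys on fixed lighting and feeding schedules, which reset the rhythm's phase every day. Ordinary variation in activity should mainly add scatter. Sampling should leave little carryover either, because 250 µL is a small fraction of their CSF, which turns over several times between taps.

Ketamine also deserves a thought, since orexin follows arousal and night sampling means disturbing a sleeping animal. However, cisternal peptide reflects release accumulated over a much longer period than the few minutes between injection and collection. With reasonably prompt taps, brief waking and the same dose at every clock time could shift values a little, but should not flatten a twofold difference.

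The peptides could also be lost after collection, particularly by sticking to plastic. Your Tween limits that, freezing limits degradation, and the labelled standards correct for losses and ion suppression from the point at which they are added. Any remaining proportional loss would lower concentrations while preserving the curve's shape.

I would therefore expect your assembled profile to recover the real rhythm. Orexin-A and orexin-B should be lowest in the late night or around lights-on, climb through the waking day, peak at the sample nearest early evening, and fall overnight. They should run roughly in parallel, although their absolute concentrations may differ. The peak-to-trough ratio should be close to twofold, perhaps slightly less because eight time points can miss the exact extremes and the five animals will not peak at precisely the same time.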